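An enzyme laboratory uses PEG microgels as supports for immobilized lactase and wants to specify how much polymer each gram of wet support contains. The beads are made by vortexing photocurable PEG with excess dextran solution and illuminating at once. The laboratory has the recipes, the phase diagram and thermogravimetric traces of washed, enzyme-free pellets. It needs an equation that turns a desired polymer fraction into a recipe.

Each reading arises from mixing, curing, swelling and packing. At equilibrium, droplets would contain the tie-line's PEG-rich concentration, Pt. Vortexing apparently blends the phases partway, so immediate curing captures a concentration c nearer the overall PEG concentration, P.

As a sketch, write c = hP + (1 − h)Pt, where h describes homogenization. As h approaches one, Pt loses its influence, which explains why endpoints predict poorly. Swelling and water between beads then dilute c. Over a narrow range, pellet fraction is approximately w = a + bP.

To obtain a and b, span at least twofold in P, staying well inside the two-phase region. Keep the curing delay short and fixed, since long waits raise w. Pack swollen pellets identically and calculate w as mass lost at about 350–425 °C divided by wet mass. Fit the line and interpolate using P = (target − a)/b.

Homogenization remains inferred, so check that equal P on different tie-lines gives similar pellets. Predicting stiffness additionally requires the phase volume ratio.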